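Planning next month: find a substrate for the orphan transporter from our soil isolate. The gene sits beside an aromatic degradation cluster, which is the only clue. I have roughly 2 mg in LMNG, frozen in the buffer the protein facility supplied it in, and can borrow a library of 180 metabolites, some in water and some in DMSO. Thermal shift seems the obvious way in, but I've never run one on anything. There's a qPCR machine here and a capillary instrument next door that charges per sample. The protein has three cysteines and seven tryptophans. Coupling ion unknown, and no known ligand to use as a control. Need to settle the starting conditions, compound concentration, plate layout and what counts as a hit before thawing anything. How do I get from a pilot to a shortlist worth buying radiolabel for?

I'd pilot on the capillary instrument, assuming it is nanoDSF, since seven tryptophans should give a signal without dye. Compare CPM dye in the qPCR machine, ideally exciting near 385 nm and reading near 470 nm, though SYBR Green filters can work. CPM is cheaper but works best with buried cysteines and needs buffer free of thiol reductant. Skip SYPRO Orange, which gives high background in detergent.

- Before thawing, get the facility's buffer recipe, since its components could interfere or bind. Your substrate may well be an aromatic acid, so look for TCEP and citrate. Both carry three carboxylates and, at millimolar levels, might occupy the site and mask hits. TCEP also raises CPM background. Binding depends on the transporter, so exchange either out and test it separately in the pilot. Thaw once and aliquot.

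- Pilot at 0.1, 0.2 and 0.5 mg/ml in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.005% LMNG, heating from 20 to 95°C at 1°C per minute. Also try pH 6 in MES, KCl replacing NaCl, and 2% DMSO. Choose the least protein that gives a clear transition repeating within 0.3°C.

- Screen at 1 mM with sodium present, adjusting every sample to the same DMSO concentration, ideally 2% or less. Neutralise acidic stocks, since pH changes mimic binding. At 10 µl and 0.2 mg/ml, 250 capillaries use 0.5 mg.

- Run compounds singly, aromatics first, with eight vehicle controls scattered across each plate, or four per capillary run. If cost matters, pool the non-aromatics in fours. Add the cluster's predicted substrate and intermediates if they are missing.

- Call a hit at a rise of at least 1°C and three control standard deviations. Inspect the curves and run hits without protein, because aromatics can absorb or fluoresce.

- Retest in triplicate from about 10 µM to 3 mM, alongside close analogues, with and without sodium.

Buy label for the one to three compounds that show dose-dependent stabilisation, have inactive relatives and fit the pathway. Inhibitors also stabilise, so growth of the isolate on a candidate strengthens the case.

Real substrates sometimes give no shift, or need concentrations far above Km. If the screen is blank, repeat the aromatics at pH 6 and at about 10 mM where solubility and DMSO allow, then test which ones induce the transporter gene by RT-qPCR.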